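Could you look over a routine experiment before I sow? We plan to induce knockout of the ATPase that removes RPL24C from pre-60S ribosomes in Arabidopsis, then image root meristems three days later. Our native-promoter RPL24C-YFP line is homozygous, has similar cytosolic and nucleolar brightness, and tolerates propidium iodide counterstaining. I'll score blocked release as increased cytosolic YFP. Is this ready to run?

Your cytosol is bright before anything is blocked, and the microscope adds free protein to particle-bound protein. Whenever a number merges two groups, a strong change in one can be diluted or outweighed by the other. In memory experiments, for instance, hiding a demonstration seems to make everyone somewhat forgetful, when much of the change comes from a minority who, for unknown reasons, copy every move, mistakes included.

You care about the bound RPL24C, which can grow even as the total shrinks. In Arabidopsis meristems, cytosolic RPL24C-YFP actually falls when release fails, unlike its yeast and human equivalents. Nobody knows why, but your scoring rule would call a real block a failure.

Switch to YFP-NOG1-1. It is normally nucleolar and, judging from yeast, leaves the particle only after RPL24C, so it accumulates against a dim cytosol. Check that baseline in uninduced roots, keep your three-day timing and use identical settings throughout. Score a gain in background-subtracted mean cytosolic intensity. Because other maturation defects could also trap it, confirm by mass spectrometry that RPL24C is enriched on cytosolic 60S particles.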